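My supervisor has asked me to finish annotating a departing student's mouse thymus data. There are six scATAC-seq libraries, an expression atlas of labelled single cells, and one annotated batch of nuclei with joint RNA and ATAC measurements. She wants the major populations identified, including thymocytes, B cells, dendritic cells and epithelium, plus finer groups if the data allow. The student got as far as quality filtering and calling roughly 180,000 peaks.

With 180,000 columns and only thousands of fragments per cell, two cells of the same type will share few detected peaks. I could feed those columns straight in, because the joint batch bridges RNA and ATAC whatever features I choose. Still, collapsing to genes is the better opening bet. I give up distant enhancers, but I get a much less sparse matrix, and that trade can reduce labelling errors. Sparsity is only the likely explanation, so I should leave room to be wrong.

Here is my order of work.

1. I build gene activity matrices, Z, by tallying fragments in each gene and the 2 kb before its start. The bridge and all six libraries get exactly the same intervals and normalization.
2. I turn the atlas's K labels into Y, marking the correct type +1 and all others −1.
3. I regress Y on normalized atlas RNA by partial least squares, giving Y ≈ X_ref B. The search for a component number begins at K and is settled by cross-validation.
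4. I calculate X_bridge B and rescale it to S, without converting the scores to labels.
5. I train another partial least squares model, S ≈ Z_bridge C.
6. I rescale Z_query C and name each cell after its best score. To explore finer groups, I set negative scores to zero and cluster them.

Before handing anything over, I will withhold part of the joint batch and label it from accessibility only, using categories common to both annotations. The mean per-type error will decide between genes and peaks, and between normalizations. It may be optimistic, since training and test cells share a batch.

I should also tell her that this preference has thin support outside healthy marrow, and that the finer groups are provisional. Any thymocyte states separated chiefly by enhancers might be better resolved with peaks.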